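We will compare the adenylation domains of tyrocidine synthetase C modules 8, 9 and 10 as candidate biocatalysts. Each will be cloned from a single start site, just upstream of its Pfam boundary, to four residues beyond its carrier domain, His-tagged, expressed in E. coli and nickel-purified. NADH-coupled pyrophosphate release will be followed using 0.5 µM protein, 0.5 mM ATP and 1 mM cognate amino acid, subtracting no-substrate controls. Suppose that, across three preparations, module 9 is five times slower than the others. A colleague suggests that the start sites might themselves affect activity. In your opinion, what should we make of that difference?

Your colleague's concern is large enough to matter. Pfam boundaries mark sequence conservation, and can omit upstream helices that pack against an adenylation domain and stabilise it. Cutting close to that boundary may leave one domain intact and another soluble but poorly active, easily accounting for a fivefold gap. Using the same rule for all three does not ensure equal damage, and three preparations merely reproduce the same cut. Test two or three longer starts for each module, extending into the upstream linker, and see whether the ranking persists. For now, this particular module 9 construct is slower in this assay, but we cannot call the domain an intrinsically poorer catalyst.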